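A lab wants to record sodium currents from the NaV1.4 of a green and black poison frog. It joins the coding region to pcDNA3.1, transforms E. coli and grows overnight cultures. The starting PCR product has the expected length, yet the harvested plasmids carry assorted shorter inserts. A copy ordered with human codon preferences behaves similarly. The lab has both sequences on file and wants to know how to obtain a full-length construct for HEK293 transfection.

Start with what a culture selects. If cells with a deletion multiply w times as much per generation as cells with intact plasmid, their ratio to intact cells grows by a factor of w^n over n generations. Even rare deletions can therefore take over.

The likely triggers, such as repeats or cryptic promoters, depend on nucleotide sequence. An expression optimizer can preserve them or add others, so its product need not be stable.

Because their locations are unknown, changing as many bases as possible gives a good chance of disrupting them. Synonymous codons allow this without altering the channel.

The procedure follows from that. Read the native sequence directly from amplified cDNA. Select each codon's most different synonym, resolving ties against the failed synthetic copy. Remove newly formed repeats, promoter-like motifs, GC extremes and strings of rare codons. Minimize identity = matching bases / coding length, check the translation, and synthesize without supplier optimization.

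This mechanism is plausible but unproven. Test the outcome by regrowth, digestion and full sequencing, then record against mock controls.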